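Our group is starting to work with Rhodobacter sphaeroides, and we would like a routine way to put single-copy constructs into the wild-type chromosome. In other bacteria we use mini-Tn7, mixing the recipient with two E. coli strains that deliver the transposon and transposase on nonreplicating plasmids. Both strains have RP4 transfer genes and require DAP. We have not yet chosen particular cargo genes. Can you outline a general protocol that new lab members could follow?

Your donors' built-in RP4 makes a separate helper look unnecessary, and in this species that assumption can leave you with empty plates. Write the protocol as a four-strain mating, with an RP4 helper plasmid such as pEVS104 in a host that also requires DAP. The benefit is unexplained, but it can turn a failed mating into a productive one.

**Routine insertion.** Normalize washed cultures to OD600 3. For every 1 mL of recipient, add 400 µL of helper, 400 µL of transposon donor and 200 µL of transposase donor. Collect the cells at 4,000 × g and place them on antibiotic-free agar supplemented with DAP. Set up replicates at 30°C, and try both four-hour and overnight incubations, because these settings have not been optimized for Rhodobacter.

Suspend each mating in 1 mL. Plate a dilution series, followed by everything left after concentrating it, on selective Sistrom's medium lacking DAP. Also plate dilutions without antibiotic or DAP. The ratio of resistant CFU to total recipient CFU, multiplied by the number of recipients plated, predicts future colony counts.

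**Higher yields.** Keep a stock of the recipient carrying a replicating pBBR1 plasmid with constitutive tnsABCD and a marker different from the transposon's. Grow it with selection, then deliver the transposon by mating. Having transposase ready beforehand gives considerably more integrants, probably because expression from a nonreplicating plasmid is too brief. Cure the integrants by growing them for 24 hours without antibiotic and patching about twenty colonies for marker loss. Making this stock adds a round of construction, so begin early.

**Validation.** Require a junction PCR at glmS, a measurement of cargo expression, and a growth comparison with the parent, since integrants may do slightly worse in minimal medium.

This advice rests on limited evidence. You can check it by running your usual mating beside the new one on the first attempt.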